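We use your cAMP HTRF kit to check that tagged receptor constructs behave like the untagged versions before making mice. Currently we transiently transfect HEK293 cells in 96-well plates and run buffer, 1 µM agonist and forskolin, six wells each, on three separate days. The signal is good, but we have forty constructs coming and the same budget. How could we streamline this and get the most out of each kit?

Move to low-volume white 384-well plates, dispensing transfected cells in suspension for a 20 µL final reaction. That uses a fifth of the reagent of a 100 µL assay.

Spend the savings on an eight-point agonist curve in single wells, plus buffer and forskolin, keeping the three independent days. That is ten wells per construct instead of eighteen, and it catches potency losses that 1 µM probably hides. Use the agonist the mouse actually makes, since a receptor can respond normally to other ligands yet be less sensitive to that one.

Include untagged receptor and cAMP standards on each plate, and compare EC50 and maximum after converting ratios to cAMP. Titrate cell number to stay within the standard curve, and keep receptor DNA low, since overexpression masks defects. Check surface expression for finalists and anything shifted more than about threefold.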